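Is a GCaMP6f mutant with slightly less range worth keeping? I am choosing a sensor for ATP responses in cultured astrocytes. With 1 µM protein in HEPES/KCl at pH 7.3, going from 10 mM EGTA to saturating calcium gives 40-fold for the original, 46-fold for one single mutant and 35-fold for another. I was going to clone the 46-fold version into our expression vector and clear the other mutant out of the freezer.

Hang on to it, because any of the three could still be best. Astrocyte cytosol contains something your cuvettes did not, namely around 0.5–1 mM free magnesium. Calmodulin binds it, and the calcium-free sensor can become several times brighter while the fully activated sensor stays the same. Changing just one amino acid can greatly alter how much this happens.

As a purely arithmetical illustration, tripling the baseline of your 46-fold mutant would leave about 15-fold. If the 35-fold mutant were unaffected, it would lead by more than twofold. The gap could equally open the other way.

Run your two endpoints again for all three proteins, with and without enough MgCl₂ to give 1 mM free Mg²⁺. EGTA takes up some, so calculate the total required and recheck the pH. Choose using the saturated reading divided by the calcium-free reading in the magnesium buffers, and make sure the winner is bright enough to image.

Too few mutants have been examined to predict yours. Verify the choice against the original in astrocytes, applying ATP and then ionomycin.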